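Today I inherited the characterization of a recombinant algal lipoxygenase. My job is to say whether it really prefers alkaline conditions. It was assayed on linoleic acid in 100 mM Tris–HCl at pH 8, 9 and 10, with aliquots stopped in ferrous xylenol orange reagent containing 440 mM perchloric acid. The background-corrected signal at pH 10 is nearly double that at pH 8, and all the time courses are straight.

My first thought is that so much acid should erase any difference between the samples. But a strongly acidic final mixture does not guarantee equal color yield. Across this Tris range, a fixed amount of hydroperoxide can roughly double its signal, which would account for the whole apparent preference. Straight time courses cannot reassure me, because a line multiplied by the wrong factor is still a line.

So I need three calibrations. I will take the actual bottles of 100 mM Tris used for the reactions and prepare a blank and a hydroperoxide series from each. Standards, new reaction aliquots and enzyme-free controls all get the same treatment: 30 µL goes into 150 µL of fresh reagent, stands for 15 minutes at room temperature and is read at 570 nm. I will subtract the control from each sample and divide by the linear slope for its pH.

I would rather use linoleic hydroperoxide for this, as the effect is documented only for cumene hydroperoxide. If the rates still climb with pH after conversion, I can report an alkaline preference.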